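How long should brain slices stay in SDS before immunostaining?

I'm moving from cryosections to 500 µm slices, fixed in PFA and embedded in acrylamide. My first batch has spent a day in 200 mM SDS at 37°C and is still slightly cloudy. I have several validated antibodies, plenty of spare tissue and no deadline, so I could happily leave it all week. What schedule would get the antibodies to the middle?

Take them out by tomorrow. Slices like yours generally label best after one to two days, and staining already reaches less deeply at three. The likely reason is that SDS damages epitopes while removing lipid. A week could give you transparent tissue with good DAPI, a convincing surface and a poorly labeled interior.

Use this as your starting recipe.

1. Fix for 48 hours at 4°C in 4% PFA, and embed in 4% acrylamide with no added PFA.
2. Clear for 48 hours at 37°C in 200 mM SDS, 20 mM sodium borate and 20 mM sodium sulfite, pH 8.5–9.
3. Wash for a day in PBS with 0.2% Triton X-100, then heat in the same buffer for an hour at 50°C. Don't boil in citrate or exceed 70°C.
4. Stain for three days at room temperature with 5 µg/mL antibody, ideally directly conjugated.

The timing rests on few antibodies, and other labs report mixed results, so check yours as follows.

1. Using slices from three animals, compare one, two and three days of clearing. Also vary gel PFA, heating and staining temperature, one at a time. Gel PFA, for example, hurts GFAP labeling but enables dopamine receptor 2 labeling.
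2. Shorten staining to 18–24 hours so that penetration differences show, and image from top to bottom without changing settings.
3. Segment each plane and compute corrected signal as the mean inside the mask minus the mean outside.
4. Find where each profile falls to half its maximum. Look at brightness too, because fewer surviving epitopes soak up less antibody, which can imitate good penetration. Use stained area only for evenly distributed targets.
5. Combine the helpful changes that don't substantially hurt any target, and confirm that the middle labels at your final thickness. Stain targets separately if their needs conflict.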